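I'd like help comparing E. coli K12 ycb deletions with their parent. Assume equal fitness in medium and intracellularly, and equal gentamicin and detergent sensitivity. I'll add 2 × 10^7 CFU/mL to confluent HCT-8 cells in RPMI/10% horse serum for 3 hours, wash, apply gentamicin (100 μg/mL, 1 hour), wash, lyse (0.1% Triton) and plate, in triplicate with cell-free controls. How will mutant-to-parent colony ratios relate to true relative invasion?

The colony count for each strain depends on the number of bacteria available, the fraction entering cells, their subsequent survival and their recovery on plates. A ratio measures relative invasion when the other factors are shared.

Growth is the first candidate for a difference. Three hours allows several divisions, and a mutant that fell one doubling behind could yield up to about half as many colonies with no entry defect. Here, however, fitness is stipulated to be equal both in the medium and inside cells. Multiplication, and any killing by the horse serum, will alter the absolute counts of both strains alike. Equal gentamicin and Triton sensitivity similarly removes differences in killing and recovery.

Extracellular survivors are the second concern. K12 invades poorly, so even a small background could pull the ratio towards one. For example, a background equal to a tenth of the parent's true count would turn a ratio of 0.20 into about 0.27. Washing on either side of an hour in 100 μg/mL gentamicin should leave very few susceptible bacteria outside cells, and the cell-free wells provide a check on that killing. Provided they are nearly blank and the experimental plates are countable, this bias should be small.

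Finally, the ycb genes encode a fimbrial system, so a deletion could reduce entry by reducing attachment. That is still a real reduction in invasion per bacterium added. A separate adhesion measurement would be needed only to locate the affected step.

The mutant-to-parent colony ratios should therefore approximate true relative invasion under these conditions, once normalised to the plated inocula. A mutant that invades half as efficiently should give about half as many colonies, and one with no defect should give a ratio near one.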